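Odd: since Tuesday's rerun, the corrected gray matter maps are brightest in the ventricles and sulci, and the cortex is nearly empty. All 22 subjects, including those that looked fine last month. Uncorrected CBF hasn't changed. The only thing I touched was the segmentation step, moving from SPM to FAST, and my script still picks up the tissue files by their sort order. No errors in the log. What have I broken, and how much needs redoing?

You have almost certainly swapped the tissue classes. SPM writes gray matter, white matter and CSF as c1, c2 and c3, whereas FAST on a T1 writes CSF, gray matter and white matter as pve_0, pve_1 and pve_2. Your script is therefore using CSF as gray matter and gray matter as white matter. The files are all valid images, so nothing raised an error.

To confirm it, print the filenames loaded for one subject and overlay the supposed gray matter map on the T1. It should fill the ventricles. Then select the files explicitly, with pve_1 for gray matter, pve_2 for white matter and pve_0 for CSF. FAST writes other files too, including pveseg and mixeltype, so drop the sorting altogether.

For all 22 subjects, redo everything since Tuesday that used those maps: resampled tissue fractions, masks, gray and white matter correction, regional values and statistics. Include any registration or calibration that used a tissue mask. The segmentations, uncorrected CBF and last month's results can stand. Clear the cached intermediates first so the bad maps aren't reused.

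Test one subject against last month's output before running the batch. Expect modest differences between FAST and SPM, especially in deep gray matter, so use one method throughout. A check that the gray matter fraction is near zero in the ventricles will catch any repeat.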